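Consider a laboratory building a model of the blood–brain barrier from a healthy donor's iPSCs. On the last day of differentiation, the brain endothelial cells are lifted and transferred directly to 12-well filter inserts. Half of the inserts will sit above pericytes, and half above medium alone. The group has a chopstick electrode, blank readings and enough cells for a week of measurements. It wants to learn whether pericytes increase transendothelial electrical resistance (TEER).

The answer depends heavily on how the control is plated. Freshly dissociated cells, like thawed ones, attach and spread better with a ROCK inhibitor. Without it, monoculture TEER can fall by about half, even in a confluent sheet. Pericytes restore the loss, so a simple comparison can mistake recovery for barrier induction.

1. Detach with Accutase for 15–20 minutes and prepare one suspension containing **10 µM Y-27632, even though the cells were never frozen**.
2. Seed filters coated with collagen IV and fibronectin.
3. After 24 hours, give both compartments inhibitor-free endothelial medium.
4. Then place the coculture inserts above pericytes, at about one per five endothelial cells, keeping all groups in endothelial medium.
5. Record TEER = (resistance − blank resistance) × filter area daily for seven days, using duplicate filters from at least three differentiations.

The evidence for this effect is narrow, so check your line by also plating both groups without inhibitor. A benefit confined to that pair, ending near the treated monoculture value, indicates rescue. A rise above a high, stable, treated monoculture supports enhancement.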